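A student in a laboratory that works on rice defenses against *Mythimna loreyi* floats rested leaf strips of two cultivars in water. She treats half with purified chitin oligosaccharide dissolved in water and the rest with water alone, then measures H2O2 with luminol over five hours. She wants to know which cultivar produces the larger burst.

Crude *M. loreyi* oral secretions suppress luminol light even at 1:500 and can hide a leaf's burst.

**1. When does this call for extra preparation?**
It does when those secretions enter a leaf-strip luminol assay. Rather than heating or diluting them, dialyze at 3.5 kDa, apply the retained fraction at 1:100, and measure for several hours.

**2. Is her experiment affected?**
No. Her elicitor is purified chitin oligosaccharide, so no secretions are present.

**3. How should she proceed?**
She should use her ordinary standard curve, subtract starting values, and compare each cultivar's rise above its water control.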